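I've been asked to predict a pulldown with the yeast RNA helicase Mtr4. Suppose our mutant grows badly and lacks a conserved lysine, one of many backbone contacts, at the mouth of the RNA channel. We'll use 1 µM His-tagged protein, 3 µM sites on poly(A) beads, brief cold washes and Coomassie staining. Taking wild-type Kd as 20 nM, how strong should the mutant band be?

I notice that the test supplies far more material than binding needs. Undemanding tests can score a damaged system as whole. A mouse brain region can support normal behaviour with many neurons lacking a receptor, possibly because the others are enough.

Here the other contacts may be enough. Weakening affinity tenfold would lower the bound fraction only from about 99% to 91%. If I predicted from the poor growth, I could badly underestimate recovery, and then misread a strong band as intact affinity.

I'll predict a band similar to wild type or slightly weaker. That can happen in UPF1 after losing a conserved peripheral contact, probably through compensation and saturation. Reports from different labs disagree, and for Mtr4 it's only my suspicion. I'll normalise the bands to input and check both proteins by biolayer interferometry. The dissociation rates should also show whether the mutant lets go quickly enough to fade during washing.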